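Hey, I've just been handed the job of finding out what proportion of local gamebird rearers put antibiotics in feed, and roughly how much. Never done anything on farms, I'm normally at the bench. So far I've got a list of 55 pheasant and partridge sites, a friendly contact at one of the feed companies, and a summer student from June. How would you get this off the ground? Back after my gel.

I'd run a confidential survey of all 55 sites, backed by feed and vet records. First, ring your feed contact to learn how medicated feed is ordered and get introduced to the prescribing gamebird vets, whose backing will help recruitment. Ask whether they sell premix directly, which mill invoices would miss and keepers may not mention. If so, your count is a minimum until checked against their prescriptions and sales.

Before June, arrange ethics approval and consent to access mill and vet records, then pilot a one-page questionnaire on three sites. Ask for birds reared, all suppliers, products, tonnes of medicated feed, inclusion rates and anything mixed in during outbreaks. Record water medication separately.

Have the student phone, then visit to photograph paperwork, following each site's biosecurity rules. Keepers are flat out in summer, so recruit early and collect final totals in autumn. If response is poor, ask vets for anonymised totals.

Report the proportion of responding sites medicating feed, total kilograms of active ingredient and milligrams per bird.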